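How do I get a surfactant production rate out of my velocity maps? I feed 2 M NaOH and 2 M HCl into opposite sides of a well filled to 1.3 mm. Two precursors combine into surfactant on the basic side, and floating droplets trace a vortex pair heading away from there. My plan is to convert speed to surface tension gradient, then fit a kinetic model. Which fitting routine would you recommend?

Velocity maps from millimetre layers with molar feeds can contain vortices that need no surfactant, possibly driven by buoyancy. Your fit would count that motion as production. Before choosing a routine, repeat the run without each precursor in turn, keeping feeds and depth unchanged. Compare two-minute averaged velocity maps, and score droplet clustering separately. If the vortices persist at similar speed, they cannot give you the rate, even if clustering disappears. Measure the product chemically instead. If speeds differ, your model must still include the flow caused by the feeds.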